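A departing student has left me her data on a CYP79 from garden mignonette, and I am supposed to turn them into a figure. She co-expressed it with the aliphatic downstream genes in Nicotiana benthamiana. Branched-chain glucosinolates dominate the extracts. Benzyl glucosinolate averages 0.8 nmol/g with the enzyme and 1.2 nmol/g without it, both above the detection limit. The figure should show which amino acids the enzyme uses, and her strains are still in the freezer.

Subtracting would give me −0.4, which I would probably plot as zero. But host production can collapse when an active CYP79 is present, so the remaining 0.8 might belong to the leaf, the enzyme or both. With candidate mean M and control mean B, the bounds are max(0, M − B) and M. Mine are 0 and 0.8 nmol/g, ignoring sampling error and assuming no stimulation of the host.

I will thaw the strains and add a CYP79D2 treatment, since that enzyme is active without using phenylalanine. Doses and downstream genes will match throughout. The figure will show raw bars for the candidate and both controls, with detection limits marked.

Should a similarly active CYP79D2 erase the benzyl signal while the mignonette enzyme retains it, I will follow up with a microsomal oxime assay on phenylalanine alone. I cannot use CYP79D2 as a replacement baseline, because suppression is poorly studied and may vary with enzyme strength.

The legend will name the pathway, and I will exclude no substrate until I have tried the aromatic set too.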